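On a hasty reading, several reconstructions of an ancestral protein that agree would seem to settle when a mutation arose. Yet if all use one sparse sequence alignment, all can merge later, independent changes into a single early one.

I've also been reading about mapping proteins on DNA by antibody capture. It can miss occupied sites near gene starts, possibly because other machinery obstructs capture, and a second such map tends to miss them too. In both fields the confirmation inherits the original weakness.

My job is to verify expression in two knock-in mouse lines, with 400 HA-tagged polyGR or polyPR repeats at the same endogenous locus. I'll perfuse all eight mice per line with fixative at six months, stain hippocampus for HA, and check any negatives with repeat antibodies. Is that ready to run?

Fixed tissue is my single alignment, and the repeat antibody is my second map, since both stains need enough accessible epitope. I'd probably see polyGR and wrongly declare polyPR silent. Long polyPR can escape both antibodies, for unresolved reasons, even though the short, overexpressed form stains in nuclei.

More sampling helps reconstructions, but more sections won't help me. I'll reserve unfixed tissue for quantitative RT-PCR from an upstream exon junction to the shared tag, and for a polyPR sandwich immunoassay after extraction in RIPA with 2% SDS. If lysate exceeds wild type and sections don't, I'll write "expressed, localization unknown".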